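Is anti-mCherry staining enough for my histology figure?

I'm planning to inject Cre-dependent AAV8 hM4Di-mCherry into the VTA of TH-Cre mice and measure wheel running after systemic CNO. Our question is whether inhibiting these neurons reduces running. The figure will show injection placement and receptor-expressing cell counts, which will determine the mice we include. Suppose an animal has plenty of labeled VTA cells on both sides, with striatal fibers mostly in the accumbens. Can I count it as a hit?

Yes. Staining the fusion is the right way to confirm the injection site and identify cell bodies that express the receptor.

The striatal pattern becomes a problem when someone uses it to argue that systemic CNO affected only the accumbens pathway. In these mice, hM4Di-mCherry can label less of the striatum than unfused mCherry, and inhibition at cell bodies could reduce output through axons that barely stain. That sort of claim calls for a matched unfused reporter.

Your figure is about placement and cell bodies, and your conclusion concerns the neurons wherever their axons go. A wider projection map would change neither. Unfused mCherry in other mice also couldn't tell you whether this mouse's injection landed properly.

Go ahead with the standard procedure:

1. Write down your inclusion criteria before looking at the running data. Specify the required VTA coverage, whether expression must be bilateral, and how much spread into the substantia nigra you will accept.

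2. Collect evenly spaced sections through the whole VTA, so that an injection centered too far forward or back is easy to recognize.

3. Stain for mCherry and TH. The mCherry signal identifies receptor-expressing cells, while TH helps you outline the VTA and the neighboring nigra.

4. Image the sections with consistent settings and align them to an atlas. Have someone blind to the behavior count labeled cell bodies on each side and record any spread.

5. Build the figure from a representative midbrain image, an overlay of expression across animals, and the counts. State in the legend that the staining shows detectable hM4Di-mCherry.

6. Apply the same criteria to every mouse. If the animal you describe meets them in the midbrain, score it as a hit and include its running data.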